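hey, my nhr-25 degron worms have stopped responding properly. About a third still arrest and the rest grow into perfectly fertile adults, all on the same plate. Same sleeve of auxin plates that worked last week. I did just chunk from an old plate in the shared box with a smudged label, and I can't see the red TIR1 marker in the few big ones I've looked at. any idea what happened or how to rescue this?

You most likely chunked a mixed population or the wrong strain. Without TIR1, worms ignore auxin, which fits the big ones lacking red, and the arrested worms suggest the plates still work.

To confirm, compare about 20 arrested and 20 big worms for red, alongside a known TIR1 animal, since the signal can be dim. If only the arrested ones are red, it's the stock. The escapers could be a stray strain or descendants of a cross that's still segregating. If some big ones are red, genotype them for the nhr-25 degron, as they may carry only TIR1.

The cleanest rescue is to go back to last week's plate or thaw a frozen vial. Failing that, single 10 to 12 red L4s from a plate without auxin onto plain NGM. Don't rely on the arrested worms, which may not recover. Test some of each brood on auxin, and keep the untreated siblings from a line where all are red and all arrest. Confirm by PCR that both the degron and TIR1 are homozygous. That takes about a week.

I'd discard this run, freeze the clean line, and flag the smudged plate so nobody else chunks from it.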